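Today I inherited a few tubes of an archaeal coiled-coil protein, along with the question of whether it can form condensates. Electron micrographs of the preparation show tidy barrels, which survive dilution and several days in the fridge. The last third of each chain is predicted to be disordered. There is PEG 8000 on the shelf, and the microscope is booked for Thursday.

I need to take those barrels apart first, since crowding could clump them while their flexible regions remain tied up, giving me a false negative. Using light scattering and circular dichroism, I will find the least urea that frees the subunits with their cores still folded. If none does, this route is out. I will premix with urea, then add PEG and salt while maintaining that level, perhaps 3 M, and look for spherical droplets. Droplets from an assembly-defective mutant without urea would point to disassembly, rather than denaturation, as the cause.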